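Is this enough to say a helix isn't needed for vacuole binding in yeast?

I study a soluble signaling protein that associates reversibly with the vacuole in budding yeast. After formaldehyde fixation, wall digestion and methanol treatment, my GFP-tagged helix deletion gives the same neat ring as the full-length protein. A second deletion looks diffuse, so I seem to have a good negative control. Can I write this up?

Measure the vacuole membrane's share of total fluorescence in living yeast first. Your preparation can drain soluble protein, leaving a neat ring even when most targeting is gone. The diffuse mutant doesn't exclude that, and its own ring might have been destroyed by processing.

Express each fusion from the native promoter and confirm similar levels. Label vacuole membranes with an FM4-64 pulse and chase, then collect unsaturated confocal images that capture the faint cytosol. Build masks from FM4-64 only, with one rule for every strain. Subtract background, then compute:

Percent targeted = 100 × summed GFP in the membrane mask / summed GFP in the entire cell.

Use 20–30 cells per strain, drawn from independent transformants. Compare with full length, and include plain GFP to estimate the cytosol caught in the mask. Also test whether each deletion complements the null.

Findings on fixation vary and may not apply to your protein, so check each strain alive and processed. From your current pictures, you can call neither region necessary or unnecessary.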